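# Explicit waters can erase conformational separation in calculated chemical shifts

When you compare conformations of a disordered peptide using about five snapshots per state, adding a shell of molecular dynamics waters to a continuum solvent removes most of the already weak separation in density functional theory (DFT) chemical shifts. Separation is the gap between state means divided by the pooled standard deviation. The same waters bring amide proton shifts closer to experiment, so choosing a solvent model by that agreement can leave you less able to distinguish states.

The likely cause is that each snapshot freezes a different water arrangement, adding scatter. Alternatively, continuum may exaggerate the gap by omitting hydrogen bonds to water, so better separation does not prove greater accuracy.

Run UCBShift-X, SPARTA+ or PPM first. These empirical predictors separate states better than DFT and are far faster, although they cover fewer nuclei. When you need DFT, use the COSMO continuum with a dielectric constant of 78.4 and no explicit waters, accepting amide proton shifts that are too low. Screen every nucleus for separation above 3.29, because atom type does not reliably predict which ones discriminate. Expect most to fail with either approach.

Results differ between labs, so check several residues before running DFT throughout your own system. Choose them before seeing DFT results, since picking continuum's best performers biases the comparison. Calculate identical snapshots in continuum, with and without waters within 4 Å. If separation falls consistently with waters, screen without them. Where useful separation holds or improves, keep them. If neither model separates the states, the check is inconclusive, so try other residues. This detects the loss without identifying its cause.

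Before relying on a nucleus that loses separation with waters, hold each peptide snapshot fixed and average its shifts over independent water arrangements until the means settle. If separation recovers, keep that nucleus. If instead the gap falls well below its continuum value, treat the continuum result as a probable false positive.

The effect is established for very compact versus very extended conformations of a disordered, proline-rich peptide, and other systems may also be affected. Keep explicit waters when you need absolute amide proton shifts, when a bound water is part of the structure, or when you have converged averages over many frames. Otherwise, screen with empirical predictors first and use continuum alone for DFT.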